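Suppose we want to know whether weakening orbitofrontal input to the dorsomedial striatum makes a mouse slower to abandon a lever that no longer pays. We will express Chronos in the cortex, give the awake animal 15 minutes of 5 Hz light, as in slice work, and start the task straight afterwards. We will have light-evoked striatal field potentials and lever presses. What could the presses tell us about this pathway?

They say little about weakening unless you produce some, and that session leaves responses near control levels. So does theta-burst, for reasons still unclear. Sustained 60 Hz strongly depresses them, though not necessarily at the synapse.

Now, labs get differing results, and related protocols do work in other pathways in awake mice, so test yours. Record 30 minutes before and after induction, and compare the change with mice given only test pulses. Here, use two five-minute 60 Hz blocks, 14 minutes apart, and confirm the depression before you interpret any lever presses.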